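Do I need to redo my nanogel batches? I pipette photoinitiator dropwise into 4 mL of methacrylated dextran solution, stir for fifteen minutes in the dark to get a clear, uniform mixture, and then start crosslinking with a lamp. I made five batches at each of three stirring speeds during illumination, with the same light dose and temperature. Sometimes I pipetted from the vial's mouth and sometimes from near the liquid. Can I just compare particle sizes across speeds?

**Best answer:** Yes, keep your batches and compare them as planned.

Pipette height matters when particles form while the incoming drops are still dispersing, as in antisolvent precipitation. In a few millilitres of well-stirred liquid, a drop that falls several centimetres can mix severalfold sooner than one released at the surface. That can be as large an effect as doubling the rpm, and it can disappear with gentle stirring, so people doing that chemistry should vary both settings together.

Your reaction waits for the lamp. By then you have stirred for fifteen minutes and the solution is uniform. Whether the initiator originally spread in one second or thirty makes no difference to the mixture that gets illuminated, so a height series would tell you nothing useful.

Take one mean diameter per batch, plot all fifteen against speed, and run a one-way ANOVA if the spreads are reasonably similar. Report the differences with confidence intervals, and look at polydispersity and recovered mass before settling on a speed.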